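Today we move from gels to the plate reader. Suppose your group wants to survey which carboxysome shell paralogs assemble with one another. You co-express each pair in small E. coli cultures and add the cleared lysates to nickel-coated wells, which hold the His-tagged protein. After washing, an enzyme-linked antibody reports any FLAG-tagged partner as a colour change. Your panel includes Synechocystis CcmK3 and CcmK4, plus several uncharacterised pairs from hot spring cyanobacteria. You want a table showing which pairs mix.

It is tempting to clone the whole panel into one vector with both tags at the C-terminus. But a well, like a blot, can only report partner that is held by captured bait, and tag position can change that greatly. Synechocystis CcmK4 with a C-terminal tag appears to be proteolysed, and giving it and CcmK3 tags at the same end weakens the signal. Your table could list true partners as negatives, and an absorbance reading would give you no hint why.

For that pair, then, build CcmK4 with N-terminal His and CcmK3 with C-terminal FLAG. For each hot spring pair, let the proteins tell you what to build.

First, express every subunit by itself with a short tag on one end or the other. Run gels, because the plate cannot show you fragments. Do not discard an insoluble subunit, as its partner may bring it into solution.

Second, and this is where your effort pays most, co-express all four arrangements: both tags at the N-terminus, both at the C-terminus, and the two opposite-end versions. Start with a separate T7 promoter and terminator for each gene, growth at 37°C, and 0.2 mM IPTG for three to four hours.

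Third, put a positive control on the same plate, made by co-expressing the bait in His-tagged and FLAG-tagged forms. That tells you what efficient mixing reads. Wells without bait give you the background.

Fourth, elute duplicate wells or run a small bead capture, and check the bait itself. An aggregating partner can remove bait from the soluble lysate, and a colourless well without bait proves nothing about compatibility.

Finally, choose the arrangement with ample intact bait and the highest partner reading, and only then run your survey or make mutants.

What we know about these tag effects comes from qualitative blots, so check a few plate readings by blotting, and do not presume that opposite ends always win. A positive well shows association. To place both proteins in one hexamer, isolate that species by native mass spectrometry and break it into its monomers.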